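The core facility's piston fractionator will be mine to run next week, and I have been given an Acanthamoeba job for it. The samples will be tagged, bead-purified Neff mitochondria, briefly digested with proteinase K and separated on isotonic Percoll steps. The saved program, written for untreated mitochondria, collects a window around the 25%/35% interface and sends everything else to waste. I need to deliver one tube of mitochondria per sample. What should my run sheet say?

The detail that matters is the fixed collection window, which was chosen for undigested material. After brief proteinase K treatment, the main band of these bead-purified mitochondria lies one step lower, at 35%/50%. The saved program would run without complaint and send that band to waste. Moving the window upward, on the idea that digestion makes things lighter, would miss it too.

My run sheet will read as follows.

1. I will start each tube with 2 mL of 50% Percoll to catch the denser band, then add 2 mL of 35% and 4 mL of 25%. Every layer will have a final sucrose concentration of 0.28 M.
2. I will wash off protease inhibitors and give the mitochondria 10 minutes with proteinase K at about 20 °C.
3. To stop the reaction, I will chill it, add PMSF to 0.5 mM, and mix in two volumes of cold isotonic buffer supplemented with inhibitors and 1 mg/mL bovine serum albumin.
4. After pelleting at 12,000 g for 6 minutes, I will resuspend gently and load.
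5. The gradients will spin for 60 minutes at about 42,000 g and 4 °C in a swinging-bucket rotor.
6. Before the piston moves, I will find the main band in each tube, measure its height, and set a window of about 2 mL around it.

The enzyme dose needed for the shift isn't established, which is another reason to look at each tube before entering a depth. I will not flag a sample as ruined just because its band is low, since both membranes of the shifted mitochondria look intact by electron microscopy.

The old program can stay for untreated samples kept cold. For this job I am saving a new one aimed at 35%/50%.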